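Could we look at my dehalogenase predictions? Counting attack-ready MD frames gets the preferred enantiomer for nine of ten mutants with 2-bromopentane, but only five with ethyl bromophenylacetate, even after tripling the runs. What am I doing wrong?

Probably nothing in the running of it. Frame counting assumes that attack-ready poses of both enantiomers react equally easily. That is reasonable for a simple bromoalkane, but your ester's barrier also depends on how the phenyl and carbonyl align with the breaking bond and crowd the incoming oxygen in the transition state. Classical MD never gets there, however many runs you add.

First spend ten minutes checking R/S labels and the measurements. This ester can racemise and hydrolyse without enzyme, and weakly selective mutants make poor tests.

Then test that explanation by calculating transition states for both enantiomers in two or three clearly selective mutants, ideally with opposite preferences. Use QM/MM or a DFT cluster of about 300 atoms including the pocket lining, for example with B3LYP-D3(BJ). If the lower energy consistently matches the preferred enantiomer, rank the rest that way, trusting the direction more than the size of the gap.

While those run, rule out these:

- The bulky ester may be trapped in its starting pose. Restart from three to five distinct poses per enantiomer. If the prediction follows the pose, use many short runs across plausible poses.
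- Your criteria may be too loose. Alongside an oxygen to carbon distance below about 3.4 Å and an attack angle above 157°, require both halide-stabilising hydrogen bonds and a carbon-bromine bond roughly perpendicular to the ring. Try this once, as it uses existing trajectories, but cutoffs are unlikely to capture transition state effects.
- Generic parameters may favour the wrong conformer. Compare the two torsions beside the stereocentre with DFT scans and refit if needed.

Should all that fail, screen the ester experimentally. Either way, keep counting for the alkyl bromides.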